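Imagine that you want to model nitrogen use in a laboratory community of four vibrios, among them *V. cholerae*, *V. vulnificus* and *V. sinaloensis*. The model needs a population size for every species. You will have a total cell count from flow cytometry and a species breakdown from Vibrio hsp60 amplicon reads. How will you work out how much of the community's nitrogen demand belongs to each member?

First, send counted-cell mixtures, even and uneven and replicated, through your own extraction and PCR, and compare reads with cells. Why? At a tenth of the cells apiece, *V. cholerae* and *V. vulnificus* each collect slightly over a fifth of the reads. Multiply that by your total, and your nitrogen budget inherits the error. The inflation varies, so halving won't do.

Try dividing read shares by each species' read-to-cell share ratio in the even mixture, then rescaling to one. If that recovers your uneven mixtures, run the model. Otherwise, stop at read shares and flag those two as possibly inflated.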